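A hasty reader would say that RORγt+ γδ T cells, immune cells from the mouse intestine, cannot make interferon-γ, since routine stimulation yields almost none. In fact they can, but they need an earlier cue, such as the messenger IL-23, before that stimulation reveals it.

The same reader might call two Lactococcus strains equally prone to self-digestion because both stay largely intact in plain buffer at 30 °C. Warming to 37 °C separates them. Both mistakes treat silence under mild conditions as silence everywhere.

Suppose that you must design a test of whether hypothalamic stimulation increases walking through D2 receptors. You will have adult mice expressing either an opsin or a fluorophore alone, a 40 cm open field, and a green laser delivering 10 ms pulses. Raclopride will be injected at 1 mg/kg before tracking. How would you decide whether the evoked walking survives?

Notice that the background condition changes partway through the design, and match the parts.

| Case | Quiet condition | Added factor | What can emerge |
|---|---|---|---|
| T cells | Stimulation alone | IL-23 | Interferon production |
| Bacteria | Cool buffer | Warmth | A strain difference |
| Opsin-free mice | Light alone | Raclopride | Movement during light |

The rows share a pattern, with no common mechanism implied. In the last, the emerging effect adds to the very behaviour being measured, so overlooking it makes a successful blockade look like a failure.

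The fact to learn is that mice without opsin, though unresponsive when drug-free, can walk more during illumination under raclopride. This rests on one dose and setup, and its cause is unconfirmed. Cross both groups with drug and vehicle, giving all four conditions the same off, on, off sequence and power. Subtract baseline from light-on distance per minute, keeping absolute units. Conclude that evoked walking survives only when drugged opsin mice show a reliably greater increase than drugged controls.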